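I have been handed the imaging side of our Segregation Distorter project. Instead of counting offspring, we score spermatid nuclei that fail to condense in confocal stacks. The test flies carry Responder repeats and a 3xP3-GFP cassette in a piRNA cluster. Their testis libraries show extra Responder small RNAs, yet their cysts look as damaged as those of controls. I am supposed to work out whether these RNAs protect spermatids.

Most people would first image more cysts, since sequencing says the construct works. But reads only tell me that the RNAs exist. The strong promoter driving GFP might change how the cluster's transcripts are made or routed, leaving plentiful but inactive RNAs. No amount of imaging would reveal that.

So I need the same allele without its marker. If loxP sites flank GFP, I will cross in Cre, pick nonfluorescent flies, cross Cre away and check by PCR that only the marker has gone. Otherwise I must edit it out. Then I will image and sequence parental, marked and excised males in one background, watching the host cluster's output too.

I also want to raise the RNAs from the native satellite. Kipferl knockout might do it, but I can count that only if replicated sequencing shows more Responder small RNAs in testes of the genotype I image. It disturbs other repeats as well.

Protection seen only after excision, with native support, would probably mean masking. Evidence for such interference is slim, but checking is cheap.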